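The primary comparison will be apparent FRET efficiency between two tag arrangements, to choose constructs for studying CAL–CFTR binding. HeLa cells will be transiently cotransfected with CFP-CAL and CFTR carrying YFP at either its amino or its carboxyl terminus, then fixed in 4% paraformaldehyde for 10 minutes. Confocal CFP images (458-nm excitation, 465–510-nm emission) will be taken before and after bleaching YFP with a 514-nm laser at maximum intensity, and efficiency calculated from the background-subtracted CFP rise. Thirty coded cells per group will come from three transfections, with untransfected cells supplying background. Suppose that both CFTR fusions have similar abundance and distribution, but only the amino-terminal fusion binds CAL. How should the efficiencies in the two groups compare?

The premise makes sense to me, because CAL's PDZ domain binds CFTR's extreme carboxyl terminus, which a YFP fused there would mask. My first question is whether CFP could brighten without binding. Bleaching YFP can generate a little CFP-like fluorescence, and crowded proteins can transfer energy by chance. Untransfected cells correct for neither. However, both groups have similar acceptor abundance and distribution and receive the same bleach, so these effects should give them a similar baseline, roughly a few percent. Erasing or reversing the difference would require an artefact that favours the carboxyl-terminal group by as much as the real signal, and I see no reason for that here.

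Next I wonder whether the amino-terminal YFP is close enough to CAL bound at the other end. The Förster distance is about 5 nm, and transfer becomes negligible near 10 nm. Both CFTR termini are cytoplasmic, and they belong to one folded protein with flexible tails, so measurable transfer is plausible. Separation and unbound CFP-CAL should mainly limit its size.

I therefore expect higher apparent efficiency with amino-terminal YFP-CFTR, as a rough guess 5–15%, while the carboxyl-terminal fusion should sit near baseline, though not necessarily at zero. I'd calculate efficiency as the CFP rise divided by the post-bleach intensity, and use YFP-only and CFP-only cells to gauge the bleaching contribution. The comparison is sound, and the amino-terminal fusion is the construct to choose.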